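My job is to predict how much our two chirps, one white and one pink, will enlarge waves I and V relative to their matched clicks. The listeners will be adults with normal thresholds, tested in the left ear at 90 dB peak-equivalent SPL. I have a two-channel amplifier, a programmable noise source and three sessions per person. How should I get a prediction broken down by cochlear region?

I'm being asked to forecast a whole from its parts, under a treatment that might alter the parts themselves. Rearranging untreated measurements works only if each part responds as before. When one part collects several inputs and the treatment changes their relative timing, I can't assume that.

The cheap approach would be to slide click-evoked bands into alignment and sum them. But this loud, the base also collects low-frequency excitation, which a chirp delivers early. Sliding would preserve basal amplitude that the real stimulus loses, so I'd risk overpredicting, especially for pink.

Chirps make the basal bands smaller, probably through asynchrony between on- and off-frequency responses. Tilting toward the lows increases that penalty and leaves the proportional apical gain about the same. Provisionally, then, I expect white to show more benefit, wave V included.

I'll record all four stimuli in quiet and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, then subtract successive responses. Within each band I'll align click and chirp, and integrate absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V, adjusted to our latencies. I'll calculate 100 × (chirp − click)/click, bootstrap over participants, and check that the bands together explain the responses in quiet.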